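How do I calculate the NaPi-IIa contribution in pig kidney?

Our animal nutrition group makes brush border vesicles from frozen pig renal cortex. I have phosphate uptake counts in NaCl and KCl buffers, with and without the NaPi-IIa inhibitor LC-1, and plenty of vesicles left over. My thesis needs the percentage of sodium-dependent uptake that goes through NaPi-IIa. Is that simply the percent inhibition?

Best answer: Your percent inhibition estimates total SLC34 activity, because LC-1 also blocks NaPi-IIb and NaPi-IIc. Those two contribute almost nothing in mouse kidney vesicles but about 20–40% of uptake in human ones, enough to as much as double a NaPi-IIa estimate. You cannot assume that pigs resemble mice, so use your spare material to add the selective NaPi-IIa inhibitor BAY-767.

1. Titrate BAY-767 and LC-1 in your vesicles from 1 nM to 100 µM, looking for plateaus. Potency in cultured cells is a poor guide. You may need the full 100 µM in the uptake buffer, which is the solubility limit for both.
2. Find the linear phase with a time course. Start around ten seconds at 25°C and pH 7.4, which works for humans and mice.
3. Divide each pig's preparation among vehicle, BAY-767, and LC-1. Run triplicates in both salts, all at 1% DMSO.
4. Take NaCl minus KCl uptake to get V for vehicle, S for BAY-767, and P for LC-1.
5. Calculate NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 transport as 100 × P/V. Do this per animal, without pooling ages or sexes.
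6. Confirm that V ≥ S ≥ P within error, and that both compounds leave sodium-independent phosphate uptake and sodium-dependent leucine uptake alone.

Selectivity is known from expression systems and may not carry over to pigs, so test both compounds, or any substitute, against the three expressed pig transporters at your working concentration. If BAY-767 hits the other two, NaPi-IIa will look too large. If it fails to saturate, some NaPi-IIa will be counted as NaPi-IIb/c. Partial block by LC-1 exaggerates the remainder.

Finally, this assay cannot tell IIb from IIc or identify the remainder as PiT-1 or PiT-2.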